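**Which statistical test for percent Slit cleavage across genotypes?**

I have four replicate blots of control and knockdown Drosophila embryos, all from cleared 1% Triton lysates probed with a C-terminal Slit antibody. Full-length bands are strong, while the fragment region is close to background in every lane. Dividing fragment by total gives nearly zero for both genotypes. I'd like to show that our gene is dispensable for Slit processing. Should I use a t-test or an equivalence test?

**Best answer**

Your controls lack the fragment too, so this assay has no demonstrated ability to detect reduced cleavage. Neither test fixes that. Fragment / (fragment + full-length) estimates the steady-state cleaved fraction only if both forms are recovered and detected comparably, and clearing may remove the fragment selectively.

Reopen the uncropped scans at 80 and 40 kDa. Depending on the lab, this fragment appears at the former without collagenase or at the latter after treatment. The discrepancy is unexplained, so establish its behavior in your controls. Also reprobe both genotypes for the N-terminal product near 150 kDa, which independently indicates cleavage.

If the C-terminal product is still absent, blot a hot SDS extract of the pellet and the medium from gently dissociated embryos. Incubate the washed cells with and without type VII collagenase (2 µL of 10 mg/mL per 20 µL of suspension, 20 minutes, room temperature), then blot supernatants and pellets. Include soluble full-length Slit plus enzyme to exclude artificial cutting.

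Compare ratios only after validating recovery. Until then, your gene's role is unresolved.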